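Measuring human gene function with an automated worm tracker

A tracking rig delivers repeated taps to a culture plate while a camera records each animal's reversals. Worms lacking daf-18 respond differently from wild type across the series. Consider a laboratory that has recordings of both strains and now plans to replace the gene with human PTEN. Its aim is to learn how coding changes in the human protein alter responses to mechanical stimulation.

Begin by building the complete expression unit: the endogenous promoter, GFP::T2A, the PTEN reading frame with a stop codon, and the unc-54 3′ UTR. Retain the loxP-flanked selection cassette behind it after integration.

Preserving the worm's own 3′ UTR in a simple coding swap seems more faithful. However, such an allele can produce intact message while leaving tap responses mutant, wrongly implying that the human protein cannot substitute. Tracking more animals will not help, because the difficulty lies in the strain. Too little protein may be responsible, but this is unconfirmed. The recommended unit has support from just one gene, and no single component can be credited with its success.

Validate it by recording reference PTEN, wild type and a null made with the same guide and arms in one session. Treat plates as replicates, and require separation from the null well above their spread. If there is none, try an extrachromosomal array expressing the cDNA in the relevant tissue, where rescue would implicate the knock-in's expression. Introduce coding changes only into a working unit, and include G129E as an inactive control.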